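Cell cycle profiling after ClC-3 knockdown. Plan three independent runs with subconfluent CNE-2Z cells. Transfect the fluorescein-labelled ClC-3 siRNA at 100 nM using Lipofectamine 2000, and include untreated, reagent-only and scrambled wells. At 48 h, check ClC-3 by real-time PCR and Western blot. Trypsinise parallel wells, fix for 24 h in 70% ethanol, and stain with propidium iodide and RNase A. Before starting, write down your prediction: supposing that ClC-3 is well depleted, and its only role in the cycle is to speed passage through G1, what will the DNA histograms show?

A single siRNA at 100 nM can also repress partly matching transcripts, which the scrambled control would not reveal. Could that overturn the prediction? An unintended target would have to drive cells out of G1, or hold them in S or G2/M, strongly enough to mask the loss of ClC-3. Nothing here points to that, and off-target growth inhibition often adds to G1 accumulation. A second siRNA or a rescue would matter when attributing an observed shift to ClC-3, but with its role stipulated, the prediction stands.

Depleted cells will spend longer in G1, so the 2N (G0/G1) peak will contain a larger share of the population. The S-phase region will shrink, and the 4N (G2/M) fraction will probably fall too. Peak positions will not move, and no sub-G1 population is expected. Because cells are only slowed, some will remain in S and G2/M. Untreated, reagent-only and scrambled wells should resemble one another, and 48 hours, roughly two control cycles, should allow the difference to emerge in all three runs.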